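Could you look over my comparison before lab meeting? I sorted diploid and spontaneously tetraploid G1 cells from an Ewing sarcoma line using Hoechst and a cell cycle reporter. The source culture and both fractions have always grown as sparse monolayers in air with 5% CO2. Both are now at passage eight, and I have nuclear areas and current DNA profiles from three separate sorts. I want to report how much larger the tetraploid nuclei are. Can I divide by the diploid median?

Yes, use the diploid fraction from each sort as your reference. That choice becomes doubtful when the cells went through severe hypoxia before sorting, because exposed diploids can develop enlarged nuclei over later passages and shrink the apparent difference. Your cultures have been in normal oxygen throughout, so your diploids are already an unexposed, passage-matched control.

For each sort, divide the tetraploid median area by the diploid median area. Show all three ratios and their geometric mean, treating the sort as the replicate. For the distribution plot, express each nucleus as log2(area / diploid median from the same sort) and use common bins for both fractions. You can also give the proportion of tetraploid nuclei above the diploid 95th percentile.

As a guide to scale, twice the nuclear volume at the same shape gives about 1.6 times the projected area, although your cells need not follow that exactly. Put your DNA profiles beside the plot to document ploidy, and present the comparison as you intended.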